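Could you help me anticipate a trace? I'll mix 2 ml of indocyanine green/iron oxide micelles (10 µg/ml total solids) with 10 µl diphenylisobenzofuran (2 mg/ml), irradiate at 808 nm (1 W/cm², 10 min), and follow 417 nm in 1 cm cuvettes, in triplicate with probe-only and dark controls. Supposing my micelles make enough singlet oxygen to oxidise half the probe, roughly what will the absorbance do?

Adding 20 µg of diphenylisobenzofuran (270 g/mol) to about 2 ml gives 37 µM. With an extinction coefficient of roughly 23,000 per molar per centimetre, the probe should contribute about 0.85 absorbance units.

The laser may bleach indocyanine green and shift the background. However, the dye absorbs weakly at 417 nm and makes up only part of the 10 µg/ml solids. Any change should be a few hundredths at most, against a probe loss of about 0.4. Iron oxide adds a small, steady offset.

The probe is also poorly soluble in water, so aggregation in an aqueous medium could lower the starting reading. Settling or ambient-light bleaching large enough to imitate the expected loss would be evident in the dark and probe-only controls.

The absorbance should therefore fall from roughly 0.9 to roughly 0.5 over ten minutes, including a micelle background of around 0.1 or less. The decline will probably be steepest early, easing as probe is consumed and dye bleaches, while the controls stay nearly flat. Even if the starting value is somewhat lower, the signal above the micelle background should approximately halve.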